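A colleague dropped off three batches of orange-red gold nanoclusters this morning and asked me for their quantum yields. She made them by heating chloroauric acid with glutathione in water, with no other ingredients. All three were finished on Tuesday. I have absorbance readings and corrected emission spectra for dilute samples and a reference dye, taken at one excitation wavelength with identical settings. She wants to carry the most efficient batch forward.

These spectra arise when clusters absorb light and re-emit a fraction of it, and that fraction depends partly on the molecules around the gold. When the surrounding molecule is serum albumin, I need to ask about its grade. Protein purity matters most there, and defatting removes bound fatty acids that modestly improve emission. Six equivalents of palmitic acid can raise a defatted preparation's yield by about a quarter.

Her ligand, though, is glutathione, a small peptide. There is no albumin in the flask, so there are no fatty acid binding pockets that could have been emptied. I have no reason to add palmitic acid, and the ordinary relative measurement answers her question.

I'll subtract the blanks, integrate each emission band and use QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². I stands for the integral, A for absorbance at the excitation wavelength, n for the solvent's refractive index, and r for the dye. The samples are already matched in age and settings. I'll recommend the batch with the highest value, or call it a tie if repeat readings overlap.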